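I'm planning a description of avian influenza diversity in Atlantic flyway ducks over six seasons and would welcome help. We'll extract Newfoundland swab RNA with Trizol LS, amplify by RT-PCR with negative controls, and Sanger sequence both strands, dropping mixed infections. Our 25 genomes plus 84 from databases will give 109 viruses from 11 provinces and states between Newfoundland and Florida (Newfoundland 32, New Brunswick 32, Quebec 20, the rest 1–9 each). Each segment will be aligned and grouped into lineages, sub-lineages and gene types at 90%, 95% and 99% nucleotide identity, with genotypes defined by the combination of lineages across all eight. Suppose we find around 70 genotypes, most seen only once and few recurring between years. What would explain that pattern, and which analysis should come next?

The best explanation is frequent reassortment among co-circulating lineages, producing short-lived segment combinations. Ducks are often co-infected, migration brings in new segments, and each year's juveniles supply fresh hosts. Next, build a phylogeny for each segment and compare them for incongruence.

Pooling sites from Newfoundland to Florida could in principle add together distinct but uniform local populations, but your numbers rule that out as the main cause. Eleven uniform locations would give about 11 genotypes. Moreover, 84 of the 109 viruses come from three eastern Canadian provinces. Even if the other 25 were all unique, those three provinces would still hold about 45 genotypes, so diversity must be high locally too. Ordinary mutation cannot explain it either, since six seasons is far too short to generate the roughly 10% divergence separating lineages.

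Include reference sequences from other flyways and Eurasia in the trees to identify introductions, then track your 99% gene types by year and site. You should see near-identical segments recurring with different partners while whole genotypes turn over.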